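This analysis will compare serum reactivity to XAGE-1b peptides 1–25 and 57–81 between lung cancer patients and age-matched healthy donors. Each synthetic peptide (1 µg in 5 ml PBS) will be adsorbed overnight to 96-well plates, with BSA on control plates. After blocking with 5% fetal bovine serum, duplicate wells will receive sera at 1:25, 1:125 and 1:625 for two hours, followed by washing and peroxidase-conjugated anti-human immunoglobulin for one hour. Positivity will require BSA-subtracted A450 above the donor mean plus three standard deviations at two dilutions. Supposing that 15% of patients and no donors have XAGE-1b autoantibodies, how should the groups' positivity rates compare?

Adsorbed peptides capture antibodies to linear epitopes, and these two 25-residue peptides cover about 60% of the 81-residue protein. BSA subtraction removes general stickiness, while the donor-based cutoff, required at two dilutions, excludes weak or sporadic binding.

A peptide on plastic could also bind antibodies that do not recognise intact XAGE-1b. To distort the comparison, however, that binding would have to persist on dilution and be concentrated in patients. Incidental cross-reactivity should occur similarly in age-matched donors, where it is built into the cutoff, so it is unlikely to add more than an occasional positive.

Positivity should therefore be higher in patients, at up to about 15%, against zero or nearly zero in donors. The patient rate may fall somewhat short if some sera have low titres or recognise only other epitopes. Rates will be reported for each peptide and for either peptide, with exact confidence intervals, and compared by Fisher's exact test. An excess in patients will be read as cancer-associated XAGE-1b seroreactivity.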